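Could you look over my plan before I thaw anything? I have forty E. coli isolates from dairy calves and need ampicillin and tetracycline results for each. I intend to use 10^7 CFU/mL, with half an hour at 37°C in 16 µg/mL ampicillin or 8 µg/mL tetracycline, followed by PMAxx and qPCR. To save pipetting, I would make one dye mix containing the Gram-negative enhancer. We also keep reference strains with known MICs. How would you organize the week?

A single enhancer mix is the usual choice, but it can make ampicillin-resistant isolates look susceptible. After that drug, even resistant cells may admit dye when enhancer is present, while live and heat-killed controls behave normally. Removing it everywhere risks false tetracycline resistance instead.

On Monday, put a resistant and a susceptible reference for each antibiotic through your exposure, alongside drug-free tubes. Compare no dye, 25 µM PMAxx, and PMAxx containing 1× enhancer. Keep them dark for ten minutes, then illuminate on ice for ten. Include heat-killed cells and no-template wells.

On Tuesday, work out ΔCt as the dyed Ct minus the undyed Ct. Pick, per drug, the mix that leaves treated resistant cells resembling live ones and gives susceptible cells larger values. I expect you will omit enhancer for ampicillin and include it for tetracycline, though that expectation rests on little data.

From Wednesday, test the calf isolates with both treated references on each plate. If either misbehaves, mark the plate indeterminate, correct it and repeat. Finish with broth microdilution, since these calls remain provisional until validated.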